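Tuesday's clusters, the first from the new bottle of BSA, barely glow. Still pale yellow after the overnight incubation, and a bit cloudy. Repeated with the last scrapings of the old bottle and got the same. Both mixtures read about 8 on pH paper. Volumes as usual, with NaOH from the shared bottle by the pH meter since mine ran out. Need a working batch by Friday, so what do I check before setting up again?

Check the NaOH first, or better, make your own fresh. The mixture should be near pH 12, and at pH 8 BSA reduces gold poorly, which explains the pale color and weak glow. Too little base also leaves protein aggregated by the acidic gold solution, hence the cloudiness. The shared bottle is probably more dilute than yours or has absorbed CO2. Since both BSA bottles failed alike, the new one is unlikely to be at fault.

1. Read the shared bottle's label, as it may be 0.1 M for adjusting pH. For a quick test, dilute it 100-fold: 1 M should read about pH 12, and 0.1 M about 11.
2. Make 1 M NaOH from 2.0 g of pellets made up to 50 mL. Wear eye protection, let it cool and cap it tightly in plastic.
3. Set up today with the new BSA. In the standard recipe, that means 5 mL each of 50 mg/mL BSA and 10 mM HAuCl4, stirred vigorously for two minutes before adding 0.5 mL of NaOH.
4. Check the pH before you leave it. If it's below 11.5, add base in 25 to 50 µL portions until it's near 12, and recheck after 15 minutes. The mixture should clear.
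5. Incubate at 37 °C. Expect darkening and some red glow under 365 nm light within a few hours, and a brown, brightly emitting solution by morning.

As a backup, bring one failed batch to pH 12 and incubate it alongside. It may well recover, though I'd use the fresh one for anything quantitative. If you dialyze, allow a day for that before Friday.

Should the new batch stay pale at the right pH, repeat with fresh gold stock, running a borrowed BSA in parallel.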